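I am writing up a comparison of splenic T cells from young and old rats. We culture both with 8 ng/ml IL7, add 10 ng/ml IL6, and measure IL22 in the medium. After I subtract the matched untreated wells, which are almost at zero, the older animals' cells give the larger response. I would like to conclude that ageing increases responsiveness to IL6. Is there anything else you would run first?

Yes, test whether the age difference persists without IL7. It can magnify IL6-induced IL22 despite a silent baseline, although this is unconfirmed in rats, so your groups might differ in that cooperation. Wash each animal's cells and divide them among vehicle, IL6, IL7 and both cytokines. Compare ages on IL6 minus vehicle, then on both minus IL7. Express IL22 per viable cell too, because the groups may tolerate withdrawal differently. If the cells stay healthy and the gap appears only with IL7, attribute it to the combination.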